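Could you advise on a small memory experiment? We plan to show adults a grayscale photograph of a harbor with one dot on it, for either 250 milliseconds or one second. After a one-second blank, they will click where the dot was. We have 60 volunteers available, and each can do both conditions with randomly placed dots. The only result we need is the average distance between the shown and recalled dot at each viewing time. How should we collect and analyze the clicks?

Go ahead with ordinary single reproductions, in which every trial starts from a fresh dot.

A more elaborate design is needed when you want the number or form of the regions that attract recall. If each response is passed on as another person's stimulus, positions gather in graded clusters, and in natural scenes even 20 fitted attracting points approximate them poorly. That question calls for mapping the whole density with such chains.

You are asking only for an average distance, which each trial measures directly.

1. Draw dot positions uniformly over the photograph for both viewing times, and mix the conditions in random order.
2. Hold the delay, contrast and display size constant.
3. For each trial, calculate √[(recalled x − shown x)² + (recalled y − shown y)²] in image coordinates.
4. Average within each volunteer and condition, and take each volunteer's difference between conditions.

Report both means and the paired difference with its confidence interval. You are making no claim about attractors, so spend all your trials on these direct measurements.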